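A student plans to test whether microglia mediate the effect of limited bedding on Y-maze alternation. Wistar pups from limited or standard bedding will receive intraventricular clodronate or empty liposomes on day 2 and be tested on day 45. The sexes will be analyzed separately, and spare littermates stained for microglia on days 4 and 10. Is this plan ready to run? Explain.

Model answer: One might doubt the extent and duration of depletion, but the stained littermates address that. The weakness is that every comparison is made on top of a treatment that may be biologically active. An effect measured against such a background may exist only against that background.

Here, bedding stress is always accompanied by anesthesia, injection and particles that microglia ingest. If poor alternation needs the combination, removing microglia could prevent it, and the student would overestimate both the stress effect and its dependence on microglia.

The plan is therefore not ready. Limited evidence indicates that even drug-free liposomes alter microglia in newborn rats, so they might contribute to the deficit being rescued, although this is unproven. Each bedding condition needs a saline group and an uninjected group as well. The student should calculate stressed minus standard means within each treatment and sex, then compare them by interaction contrasts with confidence intervals, looking for matching deficits in all three controls and a smaller one with clodronate.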